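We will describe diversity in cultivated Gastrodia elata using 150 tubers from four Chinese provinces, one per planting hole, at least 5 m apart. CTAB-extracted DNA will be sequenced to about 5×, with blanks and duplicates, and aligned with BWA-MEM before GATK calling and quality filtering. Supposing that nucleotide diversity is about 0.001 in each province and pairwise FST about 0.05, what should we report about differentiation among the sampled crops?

If the estimate proved wrong despite clean blanks and concordant duplicates, the cause would probably lie in the tubers or their sampling. Gastrodia is often propagated vegetatively, so tubers 5 m apart can be clones. However, a few different clones dominating each province would tend to raise FST, and the observed value is already small. Widely shared planting stock could lower it, but that would be a real property of the crops being described. A kinship check would show how much repeated genotypes contribute.

Tubers can also contain DNA from their fungal partner, Armillaria, which blanks cannot reveal. To distort genome-wide FST, fungal reads would have to align to the orchid genome and survive filtering in quantity. That is unlikely, and they would mainly cost depth. Coverage of 5× misses some heterozygotes and rare variants, making diversity approximate, but similar depth across provinces should largely preserve the comparison.

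The report should state that the sampled crops have similar nucleotide diversity, about 0.001, and weak to modest differentiation, with pairwise FST about 0.05. Roughly 95% of the variation in each comparison lies within provinces. This describes the cultivated material and does not establish wild population structure or natural gene flow.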